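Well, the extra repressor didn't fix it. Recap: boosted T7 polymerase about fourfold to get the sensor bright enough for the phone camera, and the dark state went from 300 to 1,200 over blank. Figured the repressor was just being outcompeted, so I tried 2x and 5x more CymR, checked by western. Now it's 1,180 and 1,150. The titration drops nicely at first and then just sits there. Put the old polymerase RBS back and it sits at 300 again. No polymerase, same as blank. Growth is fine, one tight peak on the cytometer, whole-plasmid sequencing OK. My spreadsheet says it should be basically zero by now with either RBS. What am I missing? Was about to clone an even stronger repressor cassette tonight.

Skip the stronger cassette. Repressed T7 promoters keep a leak proportional to polymerase level and promoter strength, which extra repressor does not remove. Your floor rose fourfold with polymerase and ignores extra CymR, just as that predicts.

Your spreadsheet probably assumes that saturating repressor silences the promoter. Add a term δx outside the binding fraction, where x = T/K_A is polymerase level over the core promoter's activation constant. Your plateau gives δ = (floor − blank)/x.

- Most likely, this is that ordinary leak, although how the polymerase gets through is uncertain. Its coefficient δ depends on the repressor and operator arrangement. Move the operator closer, starting within a few bases of +1 or overlapping the promoter edge, and try a second copy. Build several spacings, since some will cost brightness, and refit the repression parameters for each.
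- Otherwise, transcription is arriving from another T7 promoter or a lookalike, possibly all the way around the plasmid. Remove that site or put tandem terminators upstream of the sensor, since the standard T7 terminator leaks.

Tonight, I would delete just the sensor's T7 promoter and test it with the boosted polymerase. A fall to blank points to leak from the repressed promoter, while a signal near 1,150 means it starts elsewhere. Search your plasmid sequence for other T7 promoters first, and order the spacing primers at the same time.

Compare designs by ON/OFF ratio, because a stronger core or reporter RBS would also raise both states. If none is good enough, put the polymerase under CymR too, so that it falls in the dark state. You could also return to the old RBS and use a longer exposure with a better emission filter.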